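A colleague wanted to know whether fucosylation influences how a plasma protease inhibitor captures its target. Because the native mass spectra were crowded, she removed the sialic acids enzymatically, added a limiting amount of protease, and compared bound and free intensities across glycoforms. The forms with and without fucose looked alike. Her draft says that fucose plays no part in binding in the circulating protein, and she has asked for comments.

The measurement supports a statement about the desialylated inhibitor only. The draft assumes that a sugar which survives digestion keeps its function, and that can fail. Core fucose favors elastase complexes of sialylated alpha-1-antitrypsin M1V, yet the preference vanishes after neuraminidase. The likely reason, still an inference, is that fucose acts by orienting the sialylated ends of the glycan. Her cleanup could have erased the very effect she was seeking.

She should run intact and digested portions side by side with an identical limiting protease dose, in three or more independent experiments. After verifying digestion and separating genetic variants, she should select resolved pairs 146 Da apart. For each pair, she should divide the bound-to-free ratio of the fucosylated member by that of the other.

A quotient above one that falls to one on digestion indicates an effect that depends on sialylation. A quotient near one in both portions, with small uncertainty, supports her conclusion. Neither outcome can be assumed, since antichymotrypsin keeps its glycan effects after desialylation. If the intact spectra cannot be resolved, she must restrict her claim to digested protein.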